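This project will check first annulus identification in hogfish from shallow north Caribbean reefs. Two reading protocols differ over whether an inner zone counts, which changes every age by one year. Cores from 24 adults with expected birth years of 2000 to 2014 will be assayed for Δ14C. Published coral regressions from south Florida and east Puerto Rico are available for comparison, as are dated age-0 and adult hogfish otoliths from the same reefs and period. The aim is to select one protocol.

Measure each coral's offset from known-age hogfish before scoring either protocol. Both corals lie above most of the region's red hind otoliths, and a similar gap, which should be expected and checked in hogfish, would falsely favour the lower count. Regional seawater is the leading explanation for Florida, whereas east Puerto Rico could reflect either limited sampling of one colony or truly higher local Δ14C.

We will assay ten age-0 otoliths and adult edges spanning 2000 to 2014, each assigned its formation midpoint. Age bias will be calculated as mean (hogfish − coral) / |coral slope|, with confidence limits scaled likewise. Residuals will be inspected for a trend.

Under each protocol, core date will equal capture year − count + fractional spawning time + half the core's duration in years. The smaller sum of squared residuals will indicate the better protocol, with a near tie treated as unresolved.

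An offset within about a year is ordinarily acceptable, but one year is the entire difference at issue here. If the bias approaches that size or trends, we will try a local known-age regression before choosing a protocol.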